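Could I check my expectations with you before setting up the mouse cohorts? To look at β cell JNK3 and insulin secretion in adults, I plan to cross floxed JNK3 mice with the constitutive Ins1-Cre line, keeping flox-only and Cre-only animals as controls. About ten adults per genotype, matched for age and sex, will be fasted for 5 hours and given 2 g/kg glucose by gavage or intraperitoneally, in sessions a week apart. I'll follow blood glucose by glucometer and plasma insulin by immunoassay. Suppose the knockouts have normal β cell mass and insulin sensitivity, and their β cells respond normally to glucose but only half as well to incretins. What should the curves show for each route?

I'll start by following the glucose. Given by gavage, it passes through the stomach into the intestine, releases GIP and GLP-1, and reaches the β cells together with those hormones. Given intraperitoneally, it bypasses the gut lumen and triggers little incretin release. A β cell that senses glucose normally but responds half as well to incretins should therefore fall short mainly after gavage. The secreted insulin then passes through the liver, which removes a substantial share, but I see no reason for that share to differ by genotype. With normal insulin sensitivity, less insulin means slower glucose disposal.

I do wonder about deletion from embryonic life onward, since a developmental defect could be mistaken for an adult function. To change these curves, though, it would have to reduce β cell mass or glucose responsiveness, and both are normal here. Inducible deletion would be needed to establish when the incretin defect arises, but that doesn't affect this prediction.

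I also ask whether the injected route is wholly free of incretin signalling. Basal GLP-1 and glucagon from neighbouring α cells provide some GLP-1 receptor stimulation, but halving that contribution should matter much less than halving the response to the surge after gavage.

I expect similar fasting values and essentially overlapping intraperitoneal glucose and insulin curves in all three genotypes. After gavage, knockouts should show a smaller early insulin rise, at roughly 5–15 minutes, and higher glucose at roughly 15–60 minutes, converging toward the controls by about two hours. If incretins supply roughly half to two thirds of the oral insulin response, the deficit would be about a quarter to a third, partly offset later by the higher glucose. The knockouts should thus keep a reduced advantage of oral over injected glucose. The design suits that comparison, provided I sample insulin early enough to see the peak.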